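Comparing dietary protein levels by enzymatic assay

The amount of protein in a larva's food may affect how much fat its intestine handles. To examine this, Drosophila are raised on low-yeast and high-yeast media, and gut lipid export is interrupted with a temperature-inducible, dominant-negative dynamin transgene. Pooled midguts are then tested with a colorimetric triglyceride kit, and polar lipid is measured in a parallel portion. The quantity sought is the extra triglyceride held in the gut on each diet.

Establish the sampling time separately for each medium before comparing amounts. Enterocytes lacking dynamin function become crowded with droplets in about 6 hours and then lose most of them by the next day. Impaired absorption may explain the decline, but this has not been tested. An overnight or day-long induction can thus make a diet that supports heavy retention appear to support none.

For each food, transfer larvae from 18°C to 29°C and examine Nile red staining at 0, 3, 6, 9, 12 and 24 hours. Select the first point at which loading matches the appearance of a lipophorin knockdown. Six hours is the default, though it derives from visual assessment of second instars and diet may move it.

For the assay, use prewarmed medium and offset the transfers so that replicate pools receive equal induction. Divide triglyceride by polar lipid, then subtract the value for driver-only larvae given the same food and warming. Report the induction time beside each result, since the difference describes a passing state. Weak staining calls for earlier sampling before longer heating.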